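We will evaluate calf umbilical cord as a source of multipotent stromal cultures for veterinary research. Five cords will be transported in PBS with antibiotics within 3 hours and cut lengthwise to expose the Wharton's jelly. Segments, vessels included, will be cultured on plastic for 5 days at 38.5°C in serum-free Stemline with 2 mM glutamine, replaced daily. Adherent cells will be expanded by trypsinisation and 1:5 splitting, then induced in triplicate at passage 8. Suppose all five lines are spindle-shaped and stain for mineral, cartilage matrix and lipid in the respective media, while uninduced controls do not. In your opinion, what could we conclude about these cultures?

The stains respond to deposited calcium, sulfated glycosaminoglycan and neutral lipid, so the question is what could produce all three without multipotent stromal cells. Blood-forming cells from clots are one candidate, since the vessels are retained. However, most do not adhere and would leave with the daily medium changes. Monocytes can attach and accumulate lipid, but multiply poorly without appropriate growth factors. Seven or eight 1:5 splits dilute a non-dividing passenger roughly 80,000 to 400,000-fold. To matter, blood cells would have to keep pace with the stroma and make cartilage and mineralised matrix, which is very unlikely.

The induction media could also contribute signal. Phosphate-rich medium can precipitate calcium, and cells can store lipid without becoming adipocytes, and uninduced controls do not fully exclude either effect. Without real differentiation, though, the expected appearance would be diffuse precipitate, scattered small droplets and little cartilage matrix. Cell-associated mineral, clear lipid droplets and proteoglycan-rich matrix across five lines would be much better explained by differentiation. The negative controls also exclude matrix carried over from the jelly.

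The vessels do limit the statement of origin. Perivascular and vessel-wall cells can grow out alongside jelly cells and look much the same, and their contribution could be appreciable. This matters little to an evaluation of the cord as a whole.

The reasonable conclusion is that calf umbilical cord reproducibly yields adherent, expandable mesenchymal stromal cultures under these serum-free conditions, with osteogenic, chondrogenic and adipogenic capacity in vitro at passage 8. They should be described as cord-derived, and their multipotency is a property of the population, since showing it in single cells would require clones. Surface markers, including CD45, and lineage transcripts would complete the characterisation, but are unlikely to overturn that reading.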